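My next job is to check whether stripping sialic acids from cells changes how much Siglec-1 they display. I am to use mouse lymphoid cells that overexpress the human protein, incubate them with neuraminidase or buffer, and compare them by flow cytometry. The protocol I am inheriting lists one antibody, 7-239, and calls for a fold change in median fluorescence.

That fold change will not tell me whether there is more receptor. Sialic acids on these cells hinder 7-239, so removing them brightens the stain even without added Siglec-1. Clone 7D2 moves only a little, which makes it the better yardstick.

I will stain both conditions with each clone in its own tube and calculate treated over control for each. Extra receptor cannot account for a gap between those ratios. I will report the 7D2 ratio as my estimate of abundance, calling it approximate because even that clone may bind more easily after digestion.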